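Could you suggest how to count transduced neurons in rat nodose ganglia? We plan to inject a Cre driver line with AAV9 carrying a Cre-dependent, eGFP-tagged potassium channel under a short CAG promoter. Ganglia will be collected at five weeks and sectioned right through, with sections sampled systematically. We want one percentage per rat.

Patchy transduction would worry most people, but sampling through the whole ganglion covers that.

Think instead about how little of your marker each cell may contain. When a protein signal lies close to background, expressing cells pass for empty ones. Tagged GluCl can be unscorable by antibody in mouse dorsal root ganglia after intrathecal AAV, probably because channel fusions accumulate poorly. Your tag also sits on a channel, so I suspect staining would make delivery look worse than it is, though your system may differ.

Plan to count the tag's mRNA by amplified in situ hybridisation. Use an eGFP probe with a neuronal costain, and score roughly 300 neurons per rat. Set the cutoff two standard deviations above the mean of matching negative-probe sections, and measure leak in Cre-negative rats given the same virus. Switch to antibodies only if a pilot on injected ganglia gives clearly separable cells and agrees with hybridisation on neighbouring sections.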